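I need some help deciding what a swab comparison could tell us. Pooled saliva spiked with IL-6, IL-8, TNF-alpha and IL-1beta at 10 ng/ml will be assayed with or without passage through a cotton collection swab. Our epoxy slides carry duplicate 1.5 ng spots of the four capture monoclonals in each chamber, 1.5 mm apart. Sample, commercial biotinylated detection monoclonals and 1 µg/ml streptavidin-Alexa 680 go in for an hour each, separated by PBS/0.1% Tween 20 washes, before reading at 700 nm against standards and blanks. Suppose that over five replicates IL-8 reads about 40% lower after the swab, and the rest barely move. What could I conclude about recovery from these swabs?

You could conclude that these swabs return about 60% of the immunoreactive IL-8, with essentially full recovery of IL-6, TNF-alpha and IL-1beta, in this saliva at 10 ng/ml. Retention on the cotton is the likeliest explanation.

Because all four assays share a chamber, it is natural to ask whether antibodies binding the wrong cytokine could create the pattern. A false signal would require the wrong protein to be held on a spot and also bound by a detection antibody, which is unlikely with monoclonals against four structurally distinct cytokines spiked at equal levels. Your result also argues against it. If another cytokine were driving the IL-8 spots down, its own reading should have fallen, and if IL-8 were contributing much to the other spots, they should have fallen with it. A constant false signal on the IL-8 spots would only make the loss look smaller.

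Report the swab-to-untreated ratio for each cytokine with its spread across the five replicates. For IL-8 measurements, passive drool would avoid this collection loss.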